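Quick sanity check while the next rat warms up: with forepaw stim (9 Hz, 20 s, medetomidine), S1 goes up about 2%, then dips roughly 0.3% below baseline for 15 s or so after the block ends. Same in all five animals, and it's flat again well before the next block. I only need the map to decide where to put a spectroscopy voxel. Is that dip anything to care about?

No, that looks like the ordinary BOLD post-stimulus undershoot. Its size and duration are unremarkable, and it clears before the next block, so your baseline is fine.

Use the map as it is and centre the voxel on the positive response in contralateral forelimb S1, keeping it clear of the skull and scalp to limit lipid contamination and make shimming easier.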